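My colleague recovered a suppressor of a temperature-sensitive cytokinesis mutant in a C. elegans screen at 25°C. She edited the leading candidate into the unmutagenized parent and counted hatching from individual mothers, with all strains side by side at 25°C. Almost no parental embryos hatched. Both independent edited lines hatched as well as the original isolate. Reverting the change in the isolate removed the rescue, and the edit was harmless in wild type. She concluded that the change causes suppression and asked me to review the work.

Her conclusion holds. A test at the screening temperature alone can mislead when the isolate owes its survival to the candidate together with other variants from the mutagenesis. Separated from those helpers, a real suppressor may improve function too little for embryos to hatch. The recreated strain then looks much like the dying parent, and slightly cooler plates are needed to expose the effect.

Here, however, the recreated lines match the isolate at 25°C. The change carries embryos past the survival threshold in a clean background, so there is no missing rescue to explain. Agreement between independent lines makes an editing accident unlikely, and the reversion shows that the isolate depends on this same change. Because the edit costs wild-type worms nothing, the comparison needs no adjustment for its own lethality.

I recommended that she write it up as it stands, showing hatched embryos divided by embryos laid for each mother, grouped by strain. Additional temperatures are unnecessary for establishing causality. She can move on to asking how the change affects cytokinesis.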